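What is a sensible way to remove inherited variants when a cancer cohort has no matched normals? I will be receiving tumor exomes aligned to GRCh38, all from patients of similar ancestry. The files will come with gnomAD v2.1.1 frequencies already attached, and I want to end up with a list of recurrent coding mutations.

Most people would take the supplied column, fill its blanks with zero, and keep everything at or below 5%. That can leave ordinary polymorphisms at the top of your list, because an older gnomAD annotation on GRCh38 can miss very common alleles. A stricter cutoff cannot catch an allele with no listed frequency. Direct evidence is limited to one long insertion, but in any database an allele may be absent because it was uncovered, uncalled or written differently.

Use this default, giving priority to the first step.

1. Normalize your variants and replace the supplied frequencies with a current GRCh38-native release, meaning v4.0 or later. Leave unknown frequencies marked as unknown.
2. Apply the 5% cutoff for your patients' ancestry across gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes and a local population panel. Exceeding it anywhere triggers the filter. Expect a modest addition over current exomes alone.
3. Record each removal as a reversible tag, and spare known somatic hotspots. A filtered variant is not necessarily inherited.
4. Look up the most recurrent remaining variants individually, then test your shortlist against a second local panel at the same threshold.
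5. Process comparable normal samples identically and see which candidates appear there too. Also flag any candidate with a variant allele fraction of 40–60% in over half its carriers. That suggests germline origin, but confirmation takes matched normals.

Removing more has not been shown to improve overall accuracy, since the newer release may list some artifacts as common. You can check your own data by comparing both annotations on the same calls. Send new removals for artifact review if they carry quality flags, have sparse genotyping or are common only in exomes. If they pass quality checks and are common in genomes or local normals, build your recurrence list without them.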